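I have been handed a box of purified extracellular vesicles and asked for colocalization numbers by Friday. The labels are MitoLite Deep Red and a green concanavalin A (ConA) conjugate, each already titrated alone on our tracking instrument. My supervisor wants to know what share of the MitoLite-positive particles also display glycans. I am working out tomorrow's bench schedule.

Ordinarily I would pipette both dyes in at once, trusting their separate targets, but ConA can then leave MitoLite almost undetectable. I would mistake a staining failure for a missing population. So MitoLite goes in alone, and ConA follows about an hour later, without washing, for another hour. That timing is a guess, which makes matched single stains essential. For each color, I will compare fluorescent counts per scatter count between dual and single stains. If the drop exceeds replicate variation, I will delay ConA further or use less.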